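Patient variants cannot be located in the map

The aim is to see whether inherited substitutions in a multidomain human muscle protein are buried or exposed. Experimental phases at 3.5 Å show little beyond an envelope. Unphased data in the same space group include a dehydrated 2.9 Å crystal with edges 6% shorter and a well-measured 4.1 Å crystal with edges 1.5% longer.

Average with the 4.1 Å crystal first, using a mask around tentative helices and refining a near-identity operator. The sharper crystal is tempting, but its shrinkage may have moved the domains beyond what one operator can match. Next, cut out each domain's improved density and place it separately in the 2.9 Å data by molecular replacement. Build if the combined phases make every domain interpretable, and check Rfree before assessing variants. Evidence for this order is limited, so confirm that averaging actually improves connectivity.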